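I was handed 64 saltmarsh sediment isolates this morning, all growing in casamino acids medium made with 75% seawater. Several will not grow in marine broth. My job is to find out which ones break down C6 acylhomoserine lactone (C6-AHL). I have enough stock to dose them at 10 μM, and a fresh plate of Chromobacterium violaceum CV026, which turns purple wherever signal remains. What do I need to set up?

A missing halo arises whenever the reporter fails to respond, whether or not cells destroyed anything. Seawater casamino acids medium can abolish the response by itself during incubation, so dosing my cultures directly could give me 64 apparent degraders. The cause is unsettled. It might be alkaline ring opening or interference with CV026, so I cannot count on buffering the medium. I need to grow the cells in it, then move them into phosphate-buffered saline (PBS).

First I will check that AHL incubated in cell-free PBS under assay conditions still gives a strong halo. Then I will grow the isolates until turbid, spin 0.5 mL at 7,000 × g for 5 minutes, remove all the medium and wash once with PBS. Each pellet goes into 0.5 mL of 1× PBS with 10 μM C6-AHL. I will shake these at 150 rpm and 30°C overnight, up to 24 hours, beside cell-free PBS with and without AHL.

Alkalinity alone inactivates the signal, so I need a final pH below 7.5. I will spin again and load equal supernatant volumes into 6 mm wells in LB agar overlaid with 5 mL of 0.7% soft agar containing overnight CV026 at 1:100. After 24 hours at 30°C, I can score weak or missing halos, provided the incubated AHL control is clearly purple. If almost everything is positive, I should suspect an artifact.

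I will retest hits with cells killed at 100°C for 15 minutes, where continued loss suggests adsorption or heat-stable activity. Ethyl acetate extraction and liquid chromatography with mass spectrometry will check depletion: percent loss = 100 × (1 − sample signal / incubated control signal).

My negatives will be provisional, since pelleting discards secreted enzymes and PBS may stress salt-dependent cells. Any saltier buffer must pass the same cell-free test.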